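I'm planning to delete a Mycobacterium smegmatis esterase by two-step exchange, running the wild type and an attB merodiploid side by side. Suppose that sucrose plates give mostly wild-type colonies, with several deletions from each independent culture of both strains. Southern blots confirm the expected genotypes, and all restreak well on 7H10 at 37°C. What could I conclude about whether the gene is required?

Best answer: You are judging viability by what a selection lets through, and any such filter can exclude healthy candidates. In allelic exchange, viable nulls can go missing, possibly during recombination, competition or sucrose treatment. That is why finding deletions only in a merodiploid doesn't prove a gene essential.

The mistake depends on interpreting a mutant's absence, though. In your scenario, deletions also appear repeatedly in the strain with no second copy. Those cells have cleared every hurdle, lack the gene and grow. Their ready recovery from independent cultures also argues against rare suppressors.

Take the ordinary reading, and report the esterase as dispensable for growth on 7H10 at 37°C.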